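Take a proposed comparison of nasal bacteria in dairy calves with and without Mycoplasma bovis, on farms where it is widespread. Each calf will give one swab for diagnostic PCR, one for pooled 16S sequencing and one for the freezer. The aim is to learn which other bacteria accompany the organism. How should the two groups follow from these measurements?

A PCR-negative calf's M. bovis reads come either from its swab or from elsewhere. Assuming cross-talk ignores the first route, which is real for chlamydia in high-risk women, on the strength of a few cases. In calves, then, treat such reads as leads.

Cross-talk acts between libraries, so it cannot affect the frozen swab. It follows that this swab distinguishes the routes. Test it by triplicate qPCR, preferably for a non-16S gene, alongside extraction blanks. Move calves with reproducible positives and clean blanks into the positive group, leaving other labels unchanged.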